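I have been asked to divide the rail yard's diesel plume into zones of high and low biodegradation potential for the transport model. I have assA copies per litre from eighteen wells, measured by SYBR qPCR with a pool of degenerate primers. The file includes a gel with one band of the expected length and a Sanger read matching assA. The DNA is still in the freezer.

Before I draw boundaries, I need to know what was counted. These primers can amplify unrelated genes, and SYBR reports any double-stranded product. Products of similar length share a band, and Sanger sequencing hides individually rare sequences, so my high zone could be inflated.

I will run uncontaminated wells from the yard, then deep-sequence products from high, low and background wells. Every primer gets an adapter and keeps its qPCR proportion. After merging and filtering, I will cluster reads at 97% identity and search a general nucleotide database. Candidates need 70% identity and coverage against known assA, a sensible annotation, and support from a tree with verified references and a pyruvate formate lyase outgroup.

For each well, I will multiply apparent copies by target reads divided by all filtered reads, with and without unresolved reads counted as target. Reamplification shifts proportions, so this only tests sensitivity. If the fraction is low or the contrast with background disappears, zoning waits for redesigned primers. Any claim of actual degradation also needs alkylsuccinate measurements.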